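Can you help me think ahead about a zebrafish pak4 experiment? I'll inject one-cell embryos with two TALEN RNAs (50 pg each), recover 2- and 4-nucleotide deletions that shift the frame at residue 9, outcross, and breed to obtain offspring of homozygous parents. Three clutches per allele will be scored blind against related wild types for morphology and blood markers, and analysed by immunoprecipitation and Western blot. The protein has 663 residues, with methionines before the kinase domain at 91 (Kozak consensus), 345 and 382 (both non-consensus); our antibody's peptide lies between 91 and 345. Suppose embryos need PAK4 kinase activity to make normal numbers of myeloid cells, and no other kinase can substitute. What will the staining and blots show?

Let's draw the protein and ask what each step leaves behind. The TALEN RNAs can cause toxicity and stray cuts, but the RNAs are gone generations before we score, and outcrossing plus two alleles makes a shared unrelated lesion unlikely. Homozygous mothers also supply no normal PAK4 to the egg.

The deletions end the normal reading frame, but they could also let ribosomes restart downstream and make an intact kinase domain. Methionine 91 is the serious candidate because of its good context. To use it, ribosomes must skip the normal start or resume scanning after the frameshifted peptide, and get past any intervening out-of-frame AUGs. That is usually inefficient, and it would have to supply enough correctly located activity, without the N-terminal Cdc42-binding region, to rescue the cells. Crucially, this product retains our antibody's peptide, so we would see it at 573 residues, roughly 10 kDa below full length. Products from 345 or 382 would be invisible, but those starts are far downstream and in poor context, so useful amounts are unlikely.

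Next we have the immunoprecipitating antibody, which also contributes heavy chain at about 50 to 55 kDa. Our shortened product would be roughly 63 kDa by sequence, so a heavy smear could obscure it. A light-chain-specific secondary or cross-linked beads will keep that region readable.

We should therefore expect offspring of homozygous parents to show fewer myeloid cells with both alleles, seen as reduced staining for markers such as mpx and lyz against stage-matched wild types. Gross morphology need not change. The blots should show full-length PAK4 in wild types and none in mutants, most likely with little or no shortened product. If we instead find normal staining together with a clear mutant band about 10 kDa smaller, that would point to rescue from methionine 91, and we would then delete the kinase domain.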